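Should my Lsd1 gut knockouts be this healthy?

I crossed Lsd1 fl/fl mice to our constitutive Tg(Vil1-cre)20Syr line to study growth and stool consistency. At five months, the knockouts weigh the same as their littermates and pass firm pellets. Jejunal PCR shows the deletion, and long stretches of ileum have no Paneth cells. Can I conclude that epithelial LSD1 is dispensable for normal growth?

Remake the cross with Villin-Cre 1000 (JAX 021504) and confirm full deletion before concluding that. Yours is the Robine line, which tends to spare around 10-40% of the epithelium with this allele. Those crypts probably absorb and secrete enough to keep a mouse well, however abnormal their neighbors look. When LSD1 is gone throughout, expect poor weight gain from around weaning and diarrhea in most young adults.

Your PCR only proves that some cells recombined. Take several knockouts from the new cross, roll the duodenum, jejunum, ileum and colon, and immunostain for LSD1. The stroma should stay positive. For each animal and region, divide stained crypts by all crypts counted, and scale up only if that is close to zero. Weigh pups from day 14 at the latest, and score again at sacrifice.

Experience differs between labs, and other strain differences could contribute, so stain your present animals too. If they are patchy, what you have shown so far is that mice tolerate partial loss.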